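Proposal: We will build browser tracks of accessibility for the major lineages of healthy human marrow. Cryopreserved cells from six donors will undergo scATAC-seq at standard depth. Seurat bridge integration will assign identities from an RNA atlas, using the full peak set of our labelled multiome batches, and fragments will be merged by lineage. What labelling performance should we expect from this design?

Review: The design uses the highest resolution available on units that are each measured only thinly. Resolution helps when there are counts to support it. Otherwise, a coarser summary can be the more dependable description.

A single nucleus gives no reading at most of your peaks. I would expect more misassigned cells than necessary, and their fragments would put one lineage's signal into another's track. Readers could take a lineage-specific element for a shared one.

It is reasonable to assume that peaks must be best, since they include distal enhancers and the bridge removes any need to match genes. In healthy marrow, however, gene activity scores can yield lower error, even in Seurat. Reduced sparsity is the likely reason, though it is unproven, and the evidence is too limited for me to promise a figure.

Please aggregate fragments over gene bodies plus 2 kb upstream, with one annotation and one normalization for bridge and query. Build the bridge's ATAC reduction on this matrix and project the donors into it. Report balanced error for both inputs, with each multiome batch bridging in turn. The tracks can still be drawn from the original fragments once labels are assigned.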